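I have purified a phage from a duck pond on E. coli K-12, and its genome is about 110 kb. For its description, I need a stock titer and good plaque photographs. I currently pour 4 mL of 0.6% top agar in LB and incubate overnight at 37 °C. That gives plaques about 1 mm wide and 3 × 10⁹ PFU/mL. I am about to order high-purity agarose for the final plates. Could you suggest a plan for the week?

Hold off on that order. Weight for weight, dilute agarose can give plaques only half as broad as agar does, or smaller still, while lowering the count. Very dilute agarose, near 0.15%, is worth testing for genomes above 200 kb, but yours is well below that. The more promising change is to drop your agar to 0.3%, since 0.6% may be making the stock look several times weaker than it is.

**On Monday, prepare the media.** Pour 1.5% agar bases, and make LB top agar with 2, 3 and 5 g of bacteriological agar per liter. You need all three because the benefit has not been established across many phages. The guidance also comes from 10 mL overlays, and your 4 mL layers may respond differently, so I would use 10 mL throughout.

**From Tuesday to Thursday, run one independent assay daily.** Make a fresh dilution series and plate it in duplicate at each concentration. Include an extra tenfold dilution in case the plaques become larger and more numerous. Use the same host density and incubation time every day. Rest the plates on a level surface for 30 minutes at about 20 °C, waiting longer for 0.2%, and do not invert any that look loose.

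**Each following morning, record the results.** Take photographs with a ruler in the frame, and measure only plaques that stand alone. Obtain the titer by dividing the count by both the milliliters plated and the dilution, such as 10⁻⁷.

**On Friday, compare the log titers.** If 0.2% and 0.3% agree, recovery has plateaued, and 0.3% is a sound routine choice. Sparse 0.2% plates may make the best photographs, provided they set properly. If the count is still climbing at 0.2%, you have not demonstrated a plateau and should say so.

In the description, give the overlay beside every diameter and titer, and retain that recipe for later work. Present the plateau as your best recovery, since it cannot show that every infectious particle formed a plaque.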